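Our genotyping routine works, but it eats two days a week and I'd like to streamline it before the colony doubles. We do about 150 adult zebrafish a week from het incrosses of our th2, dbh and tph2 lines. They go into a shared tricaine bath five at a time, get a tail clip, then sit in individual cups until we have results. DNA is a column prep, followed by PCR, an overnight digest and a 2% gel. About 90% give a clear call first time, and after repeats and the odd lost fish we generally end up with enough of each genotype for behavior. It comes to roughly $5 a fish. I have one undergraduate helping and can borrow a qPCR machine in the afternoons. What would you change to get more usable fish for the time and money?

I'd switch to HotSHOT DNA and same-day qPCR genotyping. Clip in the morning into 96-well plates, heat in 50 µL of 50 mM NaOH at 95 °C for 15 minutes, add 5 µL of 1 M Tris (pH 8), and dilute tenfold.

Use high-resolution melting with 80 to 120 bp amplicons for indels, or KASP for point mutations or if the machine lacks melt resolution. Expect about $1 a fish. Validate one plate against your digest, and always include all three genotype controls.

Give all untyped dbh fish a separate bath of 80 mg/L buffered tricaine, since the usual 160 mg/L often kills adult homozygotes. Anesthetize those singly, just until unresponsive, and allow for slower induction without strengthening the bath. Check whether the lost fish cluster in that line and genotype any casualties, as you may be losing the very mutants you want.

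If tank space gets tight, clip larvae at three days and raise only what you need.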